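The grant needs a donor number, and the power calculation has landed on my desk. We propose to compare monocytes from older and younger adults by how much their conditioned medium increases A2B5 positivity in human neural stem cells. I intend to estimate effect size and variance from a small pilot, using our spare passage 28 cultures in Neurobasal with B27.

That pilot could leave me sizing the study around noise. There is a human neural stem cell line whose A2B5 response to monocytes appears in KnockOut DMEM/F-12/B27 but not Neurobasal/B27, and is absent at passages 20–30 even though DCX still rises. Ours might share both traits, and extra donors wouldn't restore a missing response.

I'll pilot cells below passage 10 in both bases, comparing eight days of 25% serum-free conditioned medium with cell-free and inducer controls. I'll calculate the donor number from a responding base and specify that base in the grant.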